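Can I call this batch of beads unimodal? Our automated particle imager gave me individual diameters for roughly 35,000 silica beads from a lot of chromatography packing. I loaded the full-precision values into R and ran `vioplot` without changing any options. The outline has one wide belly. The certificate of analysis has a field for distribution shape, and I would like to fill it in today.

Writing "unimodal" now could certify a lot that really has two size peaks. Default `vioplot` can draw one belly for two equal populations about 2.5 within-group standard deviations (SD) apart, even with tens of thousands of particles. Oversmoothing is the likely reason. With spread σ and Gaussian bandwidth h, two peaks survive only when their separation exceeds 2√(σ² + h²). Packages differ, so a textbook bandwidth formula will not tell you what yours did.

1. Most importantly, run `diptest::dip.test(x)`. A small p-value counts against a single mode, however smooth the picture. Keep your full precision, as heavy rounding distorts this test.

2. Redraw with `DataVisualizations::MDplot`, which needs no tuning. To approximate it, set r to the 20th percentile of pairwise distances, count the beads within r of each position across the observed range, and plot count/(2nr), where n is the number of beads. Compare this with a finely binned histogram.

3. Add a Gaussian curve with the median as its mean and IQR/1.349 as its SD. A flattened top or shoulders in your data can suggest a mixture before the test responds, but they are not proof.

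4. Check features against the quantiles, the range and D'Agostino's skewness test. Default `vioplot` can understate skew, bean and ridgeline plots can invent peaks or spill past hard limits, and MDplot can exaggerate ripples.

5. Simulate 35,000 diameters from one population, and from two populations 2 to 3 SD apart. Apply the same functions, repeating the test about 100 times per setting. This matters because the rough thresholds rest on visual judgement, particular software versions and equal Gaussian groups. Expect a minority population to need a wider gap.

Name the test and plotting function on the certificate. If the checks are clear, enter "no evidence of multimodality" with the separation you could detect. Avoid claiming one population, since equal Gaussian groups under 2 SD apart truly have one mode.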